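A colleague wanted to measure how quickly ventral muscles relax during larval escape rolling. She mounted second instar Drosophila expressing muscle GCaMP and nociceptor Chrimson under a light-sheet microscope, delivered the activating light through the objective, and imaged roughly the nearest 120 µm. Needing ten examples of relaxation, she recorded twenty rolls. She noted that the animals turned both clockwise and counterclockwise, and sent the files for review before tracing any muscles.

Most people would also record twice the number needed, reasoning that a roll has two phases and either could face the lens. With this trigger, that will probably leave her well short. Larvae roll toward the side receiving nociceptive input, so about four rolls in five should show the facing muscles contracting into the C-bend. Relaxation then happens beyond her imaging depth. Having both rotation directions offers no protection, because either direction can present a contracting view.

She should first label every file for direction and, separately, for visible phase, and report those totals before discarding anything. Only relaxing views belong in her measurement. A muscle that vanishes into the blur of the bend has not necessarily switched off.

For ten relaxing views, she should plan on about sixty rolls. Alternatively, she could activate the downstream Goro command neurons, which can give both views, and run a pilot to learn the yield. The expected ratio rests on a single preparation, and stronger excitation of the nearer nociceptors is only the likely explanation, so her own tally should guide the final budget.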